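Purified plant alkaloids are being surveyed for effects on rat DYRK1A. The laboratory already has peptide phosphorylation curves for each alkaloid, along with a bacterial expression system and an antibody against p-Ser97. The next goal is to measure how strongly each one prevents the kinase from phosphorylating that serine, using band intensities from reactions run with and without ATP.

Each band contains phosphate acquired during expression, B, plus phosphate gained in the tube. If the uninhibited gain is G and an alkaloid leaves a fraction f of the activity, the signal is S = B + fG. Hence:

f = (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal).

A usable assay needs a small B and a large G. Ser97 reacts once during folding, so ordinary expression makes B large. Phosphatase lowers B, but G stays near zero because the kinase is already mature. Cold expression also lowers B, yet wild type still gains nothing, apparently because activation-loop tyrosine phosphorylation must come first.

It follows that you must delay the reaction and also mimic its prerequisite. Express Y319E or Y319D in E. coli at 6 °C for 24 hours, and purify it cold without phosphatase. Avoid the equivalent Tyr321 mutants, which aggregate.

Preincubate with alkaloid, supply 100 µM ATP for two hours at 37 °C, and fit f against concentration with a four-parameter logistic curve. Because the mimicry is probably partial, verify hits on wild type by dosing cells before induction.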